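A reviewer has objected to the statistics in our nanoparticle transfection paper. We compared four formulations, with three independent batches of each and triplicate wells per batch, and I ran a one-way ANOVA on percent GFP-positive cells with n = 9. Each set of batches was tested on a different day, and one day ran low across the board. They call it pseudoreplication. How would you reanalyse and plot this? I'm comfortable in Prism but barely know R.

The reviewer is right, because wells from the same batch are technical replicates. Average each triplicate to give n = 3 per formulation, then treat day as a block. Assuming each day included one batch of every formulation, this accounts for the low day without discarding it.

In Prism, make a Column table with four formulation columns and three rows, one per day. Choose repeated measures one-way ANOVA with each row matched, and assume sphericity, which makes it equivalent to a randomised block ANOVA. Follow with Tukey's test for all pairs, or Dunnett's if you planned comparisons against one reference. You don't need R.

If the low day reduced everything proportionally, analyse the logarithms of the batch means and report ratios. Decide from the data's pattern rather than the p values. Avoid normalising a reference to 100% each day, since that erases its variance.

Plot the three batch means per formulation, coloured and connected by day, with a line at the overall mean. Individual wells can sit faintly behind them. Report differences with 95% confidence intervals and exact p values, as some significance may disappear.

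You could reply: "We now average technical triplicates and analyse independent batches (n = 3) by ANOVA with experimental day as a blocking factor."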